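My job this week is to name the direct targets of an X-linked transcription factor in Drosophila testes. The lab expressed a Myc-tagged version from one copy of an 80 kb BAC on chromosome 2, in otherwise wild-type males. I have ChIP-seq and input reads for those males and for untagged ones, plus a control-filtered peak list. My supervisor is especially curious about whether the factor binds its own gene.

These males have one native copy of that piece of X and one on the BAC. Both will align to the X, doubling coverage over 80 kb. Doubling ChIP and input also doubles their difference, so weak bumps could pass threshold in tagged males alone. I therefore can't take "control-filtered" as reassurance, and the gene my supervisor cares about sits in the least trustworthy place.

I'll align the clone's end sequences and tally calls between them. For comparison I'll use total peaks × 80 kb / mappable genome size, and the adjoining 80 kb on each side, since real sites cluster too. I can't prove dosage causes an excess, but I can see whether it ends where the clone does.

By default, the whole stretch comes out. The surviving peaks will define the motif, and I'll reconsider the omitted ones individually, requiring a good match close to a clear summit and a low chance match rate in that stretch. Those left out should be motif-poor relative to the final list.

Only after that will I name targets, documenting each decision. If the factor's own promoter has nothing but a tall peak, I'll report self-binding as unresolved.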